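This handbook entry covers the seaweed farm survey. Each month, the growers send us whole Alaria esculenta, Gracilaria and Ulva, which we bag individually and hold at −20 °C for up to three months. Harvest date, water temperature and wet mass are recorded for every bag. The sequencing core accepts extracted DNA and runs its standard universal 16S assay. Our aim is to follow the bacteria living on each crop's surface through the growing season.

The priority is to separate bacteria from algal material before lysis. Swabbing and grinding both break host cells, whose chloroplast DNA then takes up sequencing reads.

1. Thaw the algae, trim away holdfasts and growth zones, and cut 1.5–5 g into similar pieces so that samples are comparable.
2. Immerse them in sterile phosphate-buffered saline with 1% BFR Peroxyvir. Its detergents and enzymes loosen biofilm that saline leaves attached. Pilot any replacement, because DNA from burst bacteria will not pellet.
3. Shake at 180 rpm and 25 °C for two hours to release cells without scraping.
4. Spin at 300 × g for 15 minutes and save the supernatant. This leaves algal debris behind.
5. Spin the supernatant at 10,000 × g for 10 minutes at 4 °C to collect the bacteria.
6. Extract the pellet without beads, since bead-beating soil kits tend to bring more chloroplast DNA through. Start with GeneJET Genomic for Gracilaria and Ulva. Try QIAamp Fast DNA Stool for Alaria, where alginate makes inhibitor removal more important than yield.
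7. Run PCR on undiluted, 1:10 and 1:100 extract. If only dilutions amplify, inhibitors remain and the DNA needs further cleaning.
8. Submit reagent blanks, because contaminants weigh heavily in low-yield samples.
9. Request total reads equal to the desired bacterial reads divided by (1 − f), with f being the chloroplast fraction. Until you have measured it, allow about 0.1 for kelp and green algae and 0.4 for reds.

Before adopting this for a crop, compare methods on triplicate pieces by bacterial reads, f and the fraction of taxa common to all replicates. Check detachment with SYTO9 staining before and after washing if host fluorescence allows. The evidence covers few species, the chloroplast benefit is unclear for green algae, and which method gives the truest profile is unknown. Do not assume these extracts will suit long-read sequencing.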